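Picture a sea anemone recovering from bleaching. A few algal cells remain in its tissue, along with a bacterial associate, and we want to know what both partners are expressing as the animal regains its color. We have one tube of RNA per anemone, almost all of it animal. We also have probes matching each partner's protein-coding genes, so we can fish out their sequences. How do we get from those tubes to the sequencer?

Divide each tube before you make any library. One portion becomes a total RNA library for capturing the bacterium. The other goes through poly(A) selection, and you capture the alga from that library.

You may object that we have no probes for rRNA, so it should wash away. For the bacterium it may well do so, leaving about nine coding reads in ten. Yet the same extract can give you masses of multimapping rRNA for a eukaryote. Of ten reads mapping to the alga, plan on counting just two or three from total RNA, and nearer two in a badly bleached animal. Select first and you can plan on about five. The share of reads mapping to the alga can rise too, so skipping selection may cost roughly two to six times the sequencing. Remember, though, that selection loses transcripts without tails.

The evidence is limited, and laboratories disagree. Try your palest anemone first, map to all three genomes together, and keep the multimappers while you measure the coding and rRNA shares.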